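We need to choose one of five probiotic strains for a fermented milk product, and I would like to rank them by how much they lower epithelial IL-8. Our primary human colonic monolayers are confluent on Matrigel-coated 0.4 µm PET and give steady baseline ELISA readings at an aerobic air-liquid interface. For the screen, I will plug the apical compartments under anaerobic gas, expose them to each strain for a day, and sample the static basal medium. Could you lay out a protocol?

The usual approach is to keep the inserts that worked in air, but under anaerobic air-liquid coculture they can lose most of their cells, even with probiotics. Your lowest IL-8 could then come from the emptiest well. Use 8 µm PET with an anchored collagen film, as larger pores by themselves prevent confluence.

1. Expose 8 µm PET (100,000 pores/cm²) to plasma for 5 minutes.
2. Cover it with 5% aqueous 3-aminopropyltriethoxysilane for an hour. Wash, treat with 1% glutaraldehyde for 30 minutes, and air-dry.
3. Mix rat-tail collagen I to 1 mg/mL in PBS containing 20 mM HEPES, 53 mM sodium bicarbonate, and NaOH matching the stock's acetic acid.
4. With the membrane on silicone, set 200 µL in a 12 mm diameter mold at 37 °C for 30 minutes.
5. Remove the mold, dry at 40 °C for at least 5 hours, and give three water rinses.
6. Fix it to an oxygen-impermeable insert using medical double-sided tape. Disinfect with 70% ethanol, dry, and rinse in PBS.
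7. Add 500 µL of 1% Matrigel for at least 30 minutes at 37 °C.
8. Culture cells for six days submerged and four under air. From airlift onward, provide 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin medium adjusted to 20 ng/mL Wnt-3a.
9. Fit the plugs in an anaerobic chamber and return the plates to a normal incubator. Verify apical oxygen below 1% within about 18 hours, and run your one-day exposure.

The new support raises baseline IL-8 severalfold, so divide each strain's reading by that of matched bacteria-free anaerobic wells on the same film. Rank only intact cultures, judged by whole-membrane imaging, since dead-cell percentages overlook detached cells.

Experience is limited to short cocultures and mostly one donor, and death rises on day two. Pilot your donor through everything beside standard inserts first.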